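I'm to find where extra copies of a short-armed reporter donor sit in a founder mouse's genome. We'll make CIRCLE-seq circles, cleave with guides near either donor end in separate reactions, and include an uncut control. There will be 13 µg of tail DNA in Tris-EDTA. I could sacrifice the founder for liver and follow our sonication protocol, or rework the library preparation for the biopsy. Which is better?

The case for the irreversible option rests entirely on an inherited conversion rate. Rates like that describe one way of doing the work. If an early treatment spoils most of the material for later steps, the calculated sample requirement mostly pays for that treatment.

Our protocol assumes that 1% of sonicated DNA becomes circles, so three 250 ng reactions appear to need 75 µg. Sonication may be spoiling the ends for adapter ligation, though that remains a hypothesis. By trusting the arithmetic, I could overestimate the DNA needed severalfold and lose a breeding animal for nothing. Looking for insertions doesn't alter this, since the circles are made before any guide is added.

I'll rework the preparation first, replacing sonication with enzymatic fragmentation, which can lift circle yield enough for 3.5–4 µg to feed a reaction. Three would then take at most 12 µg. My margin is small and the evidence is modest, so I'll rehearse on a littermate's DNA from the same extraction method. That means removing the inhibitory EDTA, choosing a digestion time that gives 300 bp, circularizing at 5 ng/µL, and measuring what survives Plasmid-Safe DNase. I'll divide 750 ng by the recovery, and consider more tissue only if the result exceeds 13 µg.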